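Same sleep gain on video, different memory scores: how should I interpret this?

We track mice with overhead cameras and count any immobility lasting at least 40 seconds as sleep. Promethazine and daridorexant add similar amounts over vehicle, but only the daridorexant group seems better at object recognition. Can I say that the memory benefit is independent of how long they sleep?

Record EEG/EMG under vehicle and both drugs before making that claim, keeping your doses and schedule. A camera counts a motionless, awake mouse as sleeping, and a sedating antihistamine like promethazine may produce more of that state than your other drug. Equal video gains can therefore hide unequal sleep, however many mice you film.

Estimate the between-drug difference in EEG total and NREM sleep, with confidence intervals. Unless these exclude any substantial share of the gain, report that memory differed despite similar immobility, and that sleep duration could still be responsible.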